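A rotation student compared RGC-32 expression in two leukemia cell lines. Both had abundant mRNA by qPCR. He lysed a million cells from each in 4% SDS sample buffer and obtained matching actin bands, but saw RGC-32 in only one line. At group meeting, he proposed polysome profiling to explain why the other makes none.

Polysome profiling is premature, because SDS alone can underreport RGC-32 enough to hide weak expression. Matching actin does not establish target recovery. He should first lyse equal pellets of both lines with and without 300 mM NaCl in the sample buffer, process them identically and blot them together. The supporting evidence is qualitative, so he should repeat any gain and verify the band by knockdown. If salt uncovers it, he should use that buffer throughout and ask why expression is low. Otherwise, the protein remains undetectable under the conditions tested.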